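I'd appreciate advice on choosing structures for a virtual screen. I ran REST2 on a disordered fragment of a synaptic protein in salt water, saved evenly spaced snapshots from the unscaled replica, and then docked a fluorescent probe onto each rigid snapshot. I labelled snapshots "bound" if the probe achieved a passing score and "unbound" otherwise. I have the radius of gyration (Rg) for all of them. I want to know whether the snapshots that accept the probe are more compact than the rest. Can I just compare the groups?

Yes, compare them directly. Splitting frames this way causes trouble when the ligand was present during the dynamics and the unbound group is taken to represent the protein alone. That group can be too expanded, so a separate ligand-free run is needed to judge the ligand's effect.

Your probe was added afterwards to rigid snapshots. It never influenced the sampling, and your question is precisely how the two groups differ.

1. Keep the score threshold fixed and leave the snapshots in time order.
2. Calculate mean Rg(accepting) − mean Rg(remaining), and plot both distributions.
3. Estimate the error by calculating that difference in consecutive time blocks, each long enough to be roughly independent and to contain both groups.
4. Repeat with slightly stricter and looser docking thresholds.

If the difference is consistently negative and clearly exceeds its error, report that the probe docks preferentially to compact conformations under this scoring function. You can then use that preference in choosing structures for the screen. No further simulation is needed to answer your question.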